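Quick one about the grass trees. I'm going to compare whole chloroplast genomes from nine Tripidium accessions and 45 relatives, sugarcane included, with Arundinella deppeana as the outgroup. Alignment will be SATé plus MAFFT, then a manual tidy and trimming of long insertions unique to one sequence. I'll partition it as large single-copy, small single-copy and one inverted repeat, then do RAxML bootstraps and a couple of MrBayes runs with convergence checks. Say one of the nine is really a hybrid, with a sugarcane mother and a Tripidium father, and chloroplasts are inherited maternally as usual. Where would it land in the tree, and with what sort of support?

Think of what the hybrid's chloroplast genome has been through. It sat in a sugarcane egg cell, the Tripidium pollen delivered nuclear DNA but no lasting plastids, and it has been copied in every cell lineage since. It now works alongside a hybrid nucleus, but has no Tripidium plastome to recombine with. Collection, drying and extraction may break it into pieces, but they won't give it Tripidium substitutions. When you sequence it, it is still essentially its mother's molecule.

Its two inverted repeats continually correct each other by gene conversion, so I did consider whether keeping one rather than both could alter the result. The second copy carries virtually the same information, and including it would just give those sites double weight. That might nudge support at a node resting on a handful of changes. To move this accession between genera, though, the repeat would have to oppose and outweigh the much more variable single-copy regions, which share its maternal history. Keeping one copy is right. Trimming unique insertions is similarly harmless, since they say nothing about which sequences belong together.

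Your hybrid should land in the sugarcane clade, away from the other eight Tripidium accessions, next to whichever sampled plastome is closest to its mother's. Expect bootstrap support at or near 100% and a posterior probability of about 1.0 for its membership of that clade, with the MrBayes runs agreeing. Its exact position among sugarcane cultivars may be poorly supported because their plastomes are nearly identical. It won't sit halfway between the parents or lose support through being a hybrid, because the father contributes nothing to this alignment. It will look just like a mislabelled sugarcane, and you would need nuclear markers to tell those explanations apart.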